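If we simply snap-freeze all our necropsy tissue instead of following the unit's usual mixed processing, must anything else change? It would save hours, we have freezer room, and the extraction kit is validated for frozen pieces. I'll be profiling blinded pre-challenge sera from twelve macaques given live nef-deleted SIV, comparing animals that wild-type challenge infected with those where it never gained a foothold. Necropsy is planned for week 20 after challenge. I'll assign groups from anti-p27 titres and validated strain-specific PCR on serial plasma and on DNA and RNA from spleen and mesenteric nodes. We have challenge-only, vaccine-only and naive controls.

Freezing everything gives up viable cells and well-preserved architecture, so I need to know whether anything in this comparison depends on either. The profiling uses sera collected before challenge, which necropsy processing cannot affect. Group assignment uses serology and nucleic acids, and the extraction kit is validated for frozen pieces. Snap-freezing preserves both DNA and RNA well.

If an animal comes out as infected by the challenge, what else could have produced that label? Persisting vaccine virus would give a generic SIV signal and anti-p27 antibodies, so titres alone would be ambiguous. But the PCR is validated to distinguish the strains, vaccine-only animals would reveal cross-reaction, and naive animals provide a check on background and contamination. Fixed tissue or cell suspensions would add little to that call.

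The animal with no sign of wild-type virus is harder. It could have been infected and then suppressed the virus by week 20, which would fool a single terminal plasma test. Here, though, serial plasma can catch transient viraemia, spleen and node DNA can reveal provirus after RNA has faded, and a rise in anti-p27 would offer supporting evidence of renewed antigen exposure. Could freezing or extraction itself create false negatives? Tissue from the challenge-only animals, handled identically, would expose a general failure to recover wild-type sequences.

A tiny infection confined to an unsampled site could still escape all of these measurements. So could one that was cleared before week 20 without making enough antigen to boost anti-p27. Either animal would be labelled never infected, and with only twelve, a couple of wrong labels could distort the serum comparison.

Would such an infection leave any other record? The vaccine cannot make the deleted part of Nef, whereas cells infected by the challenge virus can. T cells recognising that region would therefore point to challenge infection, and memory can persist after the virus has gone. Testing for them requires living cells, which snap-freezing destroys. None of these animals need turn out that way, but the necropsies cannot be repeated to find out.

Snap-freeze the pieces for PCR, but also cryopreserve viable mesenteric node cells from every animal, including the controls. Before assigning groups, measure their cytokine responses to Nef peptides that the vaccine cannot encode, using unstimulated wells and vaccine-only animals to set the background. Treat PCR-negative animals with reproducible responses as probable controlled or cleared infections, and analyse them apart from both the overtly infected and the wholly negative animals.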